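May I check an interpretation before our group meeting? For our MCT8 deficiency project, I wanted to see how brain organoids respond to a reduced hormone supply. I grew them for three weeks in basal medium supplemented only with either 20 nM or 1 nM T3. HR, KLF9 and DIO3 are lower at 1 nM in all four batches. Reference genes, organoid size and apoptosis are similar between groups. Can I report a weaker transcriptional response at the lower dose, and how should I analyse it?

Yes, you can. These genes mislead when used to judge chronic transporter or deiodinase inhibition, since silychristin or iopanoic acid with T3 can raise them above T3 alone. There you would need T3 depletion measurements. You changed only the amount of hormone supplied, so the usual reading applies.

Normalise each target to your reference genes, then subtract the 20 nM ΔCt from the 1 nM ΔCt within each batch. Average the four differences, calculate a confidence interval and convert to fold change with 2^(−ΔΔCt). Present this as reduced T3-responsive expression at the lower dose.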